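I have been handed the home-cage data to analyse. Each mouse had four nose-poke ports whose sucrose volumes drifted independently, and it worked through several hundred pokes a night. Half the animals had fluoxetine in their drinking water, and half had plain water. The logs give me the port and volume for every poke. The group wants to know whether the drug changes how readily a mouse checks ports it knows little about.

I need to separate curiosity from habit. Recently visited ports are the best known, so lingering repetition looks like avoiding uncertainty. With only a last-poke bonus, weakened habits could conceal reduced exploration.

I'll give every port a trace, initially zero and updated after each poke: H ← H + α(chosen − H), where chosen is 1 or 0. My softmax takes β(μ + φU + ρH), with μ the Kalman reward estimate. For U, I'll compare Kalman uncertainty with counting distinct other ports tried since the last visit. Both ρ and α get drug shifts, alongside β and my target, φ.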